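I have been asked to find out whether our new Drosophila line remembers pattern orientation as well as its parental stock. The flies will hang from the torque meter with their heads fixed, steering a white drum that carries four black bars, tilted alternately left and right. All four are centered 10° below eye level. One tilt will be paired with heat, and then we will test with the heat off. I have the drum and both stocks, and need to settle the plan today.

The usual approach is to leave the patterns at or a little below eye level, and its flaw appears on a black background. There, flies can discriminate the patterns and escape the heat, yet show almost no memory. With a black drum I would raise the centers to 10–20° above the eye's equator, allowing for head pitch.

My drum is white, so those angles do not apply. On white, fixation is best around 10–20° below eye level, and any memory advantage for the lower field is too uncertain to act on. High and low bars straddling eye level can create a strong bias toward the lower one, but mine all share one elevation.

I will therefore use the drum as it is. I will mount the heads level, record pretraining preference, and punish each tilt in half the flies of each stock. For the heat-off test I will calculate (safe time − punished time)/total time for each fly, then compare the stocks, running both on the same days.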